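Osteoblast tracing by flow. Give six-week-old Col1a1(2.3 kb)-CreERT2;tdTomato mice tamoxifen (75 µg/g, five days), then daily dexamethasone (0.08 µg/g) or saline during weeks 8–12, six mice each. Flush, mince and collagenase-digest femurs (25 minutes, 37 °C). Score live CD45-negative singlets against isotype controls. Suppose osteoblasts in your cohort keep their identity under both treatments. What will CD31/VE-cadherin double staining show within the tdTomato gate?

I start with which cells carry the label. Tamoxifen at six weeks marks mature osteoblasts and some osteocytes, and dosing ends roughly nine days before dexamethasone begins, so both arms start with equivalent labelled populations. By twelve weeks, the survivors will be osteoblasts, lining cells and osteocytes, none of which normally displays both CD31 and VE-cadherin.

Could the promoter also label endothelium directly? That would give double-positives without conversion, and a short digest could overrepresent them because it releases embedded bone cells poorly. But the 2.3 kb fragment is largely restricted to the osteoblast lineage in bone, and a postnatal pulse avoids the accumulated developmental labelling of a constitutive Cre. Flushing removes much of the marrow vasculature, the CD45 gate excludes leukocytes, and labelled cells in other organs don't enter a femur digest. A substantial population would require appreciable recombination in the remaining endothelium, which I have little reason to expect.

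I also wonder about osteoblasts stuck to endothelial cells or their fragments, since the two are neighbours and 25 minutes of collagenase won't separate everything. Singlet gating removes most such pairs, though a few will pass, and isotype controls won't reveal them. That should leave a small background. If dexamethasone reduced the labelled pool by a third, a fixed background of 1% would rise only to about 1.5%.

So I expect the tdTomato gate to be overwhelmingly negative for CD31/VE-cadherin double staining in both groups. There should be only scattered events near or slightly above isotype background, roughly a percent or two at most, with no meaningful increase under dexamethasone, even if fewer labelled cells are recovered. The true endothelial cells should form a clear double-positive population in the tdTomato-negative fraction, confirming that both epitopes survived the digest.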